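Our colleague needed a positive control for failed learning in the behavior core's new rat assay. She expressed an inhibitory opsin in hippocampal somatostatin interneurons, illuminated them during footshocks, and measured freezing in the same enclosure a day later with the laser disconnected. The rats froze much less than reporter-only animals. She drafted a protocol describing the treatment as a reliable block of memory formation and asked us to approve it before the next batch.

**Review.** Approval should wait until the rats have been tested with the cells silenced again. The treatment frees some principal cells from inhibition, probably drawing them into a memory that natural cues struggle to reactivate. Her supposed nonlearners may therefore have learned. This possibility rests on mouse work, and labs disagree, so she should check it directly.

The essential addition comes about 24 hours after training. Each tethered rat should undergo two minutes without light, three with light, and two without, receiving no shocks. Fibers, wavelength, and power must match training. She should do this in both the original enclosure and a distinctly unfamiliar one, with half the rats starting in each. Somatostatin silencing can bring out freezing in unfamiliar surroundings, but limited evidence suggests that other manipulations need the original setting. Her laser-off test should follow these sessions or be counterbalanced with them.

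For each rat and enclosure, she should take percent freezing under light minus percent freezing in the opening two minutes, then compare that difference with equally shocked and illuminated reporter animals. Half-minute bins will show whether freezing climbs within roughly a minute and falls afterward. The original enclosure needs care, because natural recall may conceal an increase and silencing may interfere with recall.

She should also record three minutes off and three on before conditioning, and add opsin rats shocked without illumination. A light-evoked increase in either check would point to a direct effect on behavior.

A reversible, pairing-dependent increase in either enclosure would disqualify this treatment as a control for failed learning. It would demonstrate a stored fear association, although the cue could be the silencing itself. An increase only in the original enclosure would suggest that both state and place are required. If recall remains poor throughout, silencing is verified, and controls learned, she may describe the result as consistent with impaired formation or consolidation.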